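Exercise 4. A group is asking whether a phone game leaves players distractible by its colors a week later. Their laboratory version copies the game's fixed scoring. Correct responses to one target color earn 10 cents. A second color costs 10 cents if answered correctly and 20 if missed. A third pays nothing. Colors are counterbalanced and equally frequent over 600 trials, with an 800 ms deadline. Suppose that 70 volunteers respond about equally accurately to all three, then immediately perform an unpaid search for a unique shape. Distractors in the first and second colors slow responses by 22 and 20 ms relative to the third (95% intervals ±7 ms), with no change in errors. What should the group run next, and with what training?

Both trained colors slow search by about 20 ms, with intervals well clear of zero. Counterbalancing makes intrinsic color salience an unlikely explanation, and equal frequency with similar accuracy argues against unequal practice. Errors don't change, so there is no sign that people merely traded speed for accuracy. The 2 ms difference between the colors tells us very little.

The scoring deserves a closer look. It is tempting to call the first color rewarded and the second punished, but a correct response to either leaves the player 10 cents better off than a miss. Similar distraction could therefore arise because gains and losses both attract attention, or because responding to each color is equally worthwhile. These data can't separate those accounts.

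Would that justify changing the training? It would if the group wanted to know whether punishment itself captures attention. Their question, though, is whether this game leaves people distractible a week later, and the game has exactly this scoring. Either mechanism would count, and altering the payoffs would make the experiment less like the thing they want to understand.

What remains untested is the delay. An immediate effect needn't last a week. Simply recalling the same volunteers is also awkward, because they have already seen the colors in an unpaid search, which may have weakened the associations or taught them to ignore the distractors. A faded effect could then reflect that first test. As for numbers, the present intervals imply that about 100 people would give a precision near ±6 ms, enough for a good chance of detecting an effect half the current size.

I would train about 100 new volunteers with the same 600 trials, deadline and scoring, and give them the unpaid search for the first time seven days later, comparing each trained color with the third. Give no refresher beforehand, and recruit people who don't play the actual game. I'm confident this is the right next experiment. I expect some smaller slowing to survive, but am only moderately sure of that.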